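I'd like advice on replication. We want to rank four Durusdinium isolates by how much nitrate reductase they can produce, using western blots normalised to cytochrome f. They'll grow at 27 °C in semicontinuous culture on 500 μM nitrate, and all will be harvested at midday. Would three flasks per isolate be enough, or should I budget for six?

Before counting flasks, notice that you're asking what cells can make while sampling what they keep for everyday use. That working stock may lie below an assay's detection limit, where extra replicates mostly measure background.

Your ranking could therefore reflect noise and understate every isolate. Symbiodinium and Breviolum show little or no nitrate reductase on steady, ample nitrate, perhaps because little is needed. Strong bands follow starvation and resupply. I suspect the same of Durusdinium, but it needs checking.

Spend your first flasks on a pilot for each isolate. Give four days without nitrogen, then 500 μM nitrate in the light, with no ammonium. Blot samples from zero, three and six hours beside a replete one, and adjust the timing until you get a low baseline and a repeatable rise. Then choose your replication from the scatter among induced cultures, using at least three per isolate.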